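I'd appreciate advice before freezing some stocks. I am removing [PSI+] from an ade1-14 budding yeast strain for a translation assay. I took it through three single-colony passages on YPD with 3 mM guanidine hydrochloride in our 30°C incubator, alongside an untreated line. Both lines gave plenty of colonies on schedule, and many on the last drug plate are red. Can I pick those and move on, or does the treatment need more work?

Freezing straight from the drug plate could leave you with a mixed or incompletely cured clone, because color should be judged after the guanidine is gone. The treatment itself is sound.

The standard 3 mM becomes troublesome in cool incubations, around 22°C, where it can keep even wild-type cells from forming colonies and so stall curing. Your passages were at 30°C, where that dose has little effect on growth. You have no reason to run a dose series or lower the concentration.

Finish in the usual way:

1. Restreak several red colonies on drug-free quarter-strength YPD, beside the untreated line, and keep clones that stay uniformly red.

2. Patch them on medium lacking adenine. Cured ade1-14 clones should fail to grow, while the [PSI+] control should grow.

3. Check growth on glycerol, since guanidine can induce respiratory-deficient petites.

4. Freeze two or three clones that pass, together with the untreated parent, and proceed to your translation assay.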